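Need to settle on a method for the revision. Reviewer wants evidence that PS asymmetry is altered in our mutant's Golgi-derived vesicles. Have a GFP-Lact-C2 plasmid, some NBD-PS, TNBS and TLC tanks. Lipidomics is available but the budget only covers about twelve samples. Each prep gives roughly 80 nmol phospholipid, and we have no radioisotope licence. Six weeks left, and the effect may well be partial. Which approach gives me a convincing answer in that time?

I'd measure binding of purified GFP-Lact-C2 to intact vesicles and spend the lipidomics on total PS in those same preps, six wild type and six mutant. The cytosolic leaflet faces outward, so altered binding with unchanged total PS is good evidence of altered asymmetry. It also uses little enough material to give you the replication a partial effect needs.

Use the first two weeks to make His-tagged probe in E. coli, subcloning if necessary, and test it on liposomes containing 0, 2, 5, 10 and 20% PS. Start with 5 nmol phospholipid and 200 nM probe in 100 µl of isotonic buffer for 20 minutes at room temperature. Float through a Nycodenz step gradient, read GFP in detergent, and normalise to recovered phospholipid, keeping buffers phosphate-free. Adjust the probe concentration until wild-type vesicles fall on the rising part of the standard curve, since saturation would hide your effect.

In weeks three and four, prepare wild type and mutant side by side. From each prep, allow 30 nmol for triplicates at two probe concentrations, 15 for lipidomics, and the rest for phosphate assays and controls. Include a GFP-only blank and protease protection of a luminal marker, because leaky vesicles could mimic altered asymmetry. Measure binding fresh, and book the lipidomics now for week five.

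If this is yeast, include PS-free cho1Δ vesicles, growing all strains in the same medium, preferably rich, with 1 mM ethanolamine. Lact-C2 expressed in cells can give substantial signal on vesicles without PS, especially in synthetic medium, making a partial loss look smaller. Purified probe may behave differently, so measure this background and subtract it from both genotypes.

Report the six paired mutant to wild-type ratios with a confidence interval. If total PS also differs, convert binding to apparent surface PS using your standards before dividing by the total, as the response is nonlinear.

If the probe isn't working by week two, switch to TNBS labelling in the cold and use lipidomics to measure loss of unmodified PS, with three preps per genotype, each with and without TNBS. First confirm by TLC that labelling goes to completion in disrupted vesicles. TLC alone would be marginal for quantifying a few nanomoles of PS, and NBD-PS is the better choice only if the reviewer wants transport activity.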